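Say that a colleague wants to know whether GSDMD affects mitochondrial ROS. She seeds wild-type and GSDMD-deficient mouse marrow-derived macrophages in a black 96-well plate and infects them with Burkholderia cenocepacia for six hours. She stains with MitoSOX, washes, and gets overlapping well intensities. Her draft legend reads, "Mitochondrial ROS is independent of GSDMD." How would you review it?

Comparing well intensities directly is routine, but it overlooks the greater lysis of infected wild-type cells. When glycine holds their lysis near the knockout's level, wild type gives the stronger signal, so her legend claims too much.

I would request a repeat with and without 5 mM glycine, added an hour ahead of infection and maintained, including uninfected controls. She should verify from supernatant lactate dehydrogenase that the protected genotypes lyse equally. The revised figure should show both conditions and describe a gap in protected wells as "GSDMD-dependent under glycine."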